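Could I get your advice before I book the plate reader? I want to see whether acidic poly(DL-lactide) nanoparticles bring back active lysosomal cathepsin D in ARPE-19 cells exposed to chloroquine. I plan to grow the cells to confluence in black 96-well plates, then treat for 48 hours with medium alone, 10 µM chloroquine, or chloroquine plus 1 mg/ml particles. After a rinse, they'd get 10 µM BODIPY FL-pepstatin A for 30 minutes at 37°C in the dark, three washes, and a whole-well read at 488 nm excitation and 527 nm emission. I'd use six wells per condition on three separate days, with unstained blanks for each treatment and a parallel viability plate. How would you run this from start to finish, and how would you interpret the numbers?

This probe was developed for ordinary cultured cells, where it is endocytosed, reaches lysosomes and binds cathepsin D's active site at acidic pH. It relies on working uptake, plentiful enzyme and washout of unbound dye. ARPE-19 cells are actively endocytic and rich in cathepsin D, so they suit it well.

Some probe could remain in membranes or other vesicles. A constant background would only shrink the percentage differences, whereas a false rescue requires extra retention in particle-treated wells comparable to the signal chloroquine removes. The polymer is the one new surface that might provide that, and competition with unlabelled pepstatin A will measure its share on the same plate. Cell loss could also lower the signal, but it should be modest at 10 µM chloroquine in confluent cultures, and your viability plate covers it.

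I would book the reader. Grow even monolayers in the inner wells, intersperse the conditions and treat for 48 hours with freshly dispersed particles. Include particles alone and, for each treatment, a few wells given excess unlabelled pepstatin A before and during staining, with matched solvent. Rinse, stain and wash as planned, then read promptly in phenol red-free buffer at fixed gain. Keep the timing identical, since lysosomes start to reacidify once chloroquine is removed, and glance at the wells for intact monolayers and punctate staining. Subtract each treatment's blank, express the means relative to that day's medium control, and compare across the three days. Fractional rescue is the gain over chloroquine alone divided by the drop that chloroquine caused. I expect chloroquine to lower the signal and the particles to return it partly or largely towards control. A gain that pepstatin competes away, at similar viability, means more cathepsin D is available in its active form, although it does not give a rate of proteolysis.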